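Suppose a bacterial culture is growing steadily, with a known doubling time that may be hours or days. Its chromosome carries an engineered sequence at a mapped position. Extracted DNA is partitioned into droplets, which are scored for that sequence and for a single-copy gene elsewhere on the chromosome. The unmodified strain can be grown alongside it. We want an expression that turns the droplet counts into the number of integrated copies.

Random partitioning leaves a fraction e^(−λ) of droplets negative, so each target's abundance is λ = −ln(negative fraction).

Let x be fractional distance from origin to terminus, C the replication time and τ the doubling time. A locus is copied Cx after the origin, so exponential growth makes its abundance proportional to 2^(−Cx/τ). For n copies at one site,

λ_insert/λ_reference = n × 2^[(C/τ)(x_reference − x_insert)].

Reading this ratio as n ignores the second factor. A large τ cannot justify that, because C may be large too. With C/τ at 0.6, one origin-proximal copy reads about 1.5 against the terminus.

Matching the positions removes the unknown C. Choose a single-copy neighbor within about 10 kb, outside the homology arms and absent from the vector, and then n ≈ λ_insert/λ_neighbor. Equivalently, divide insert/distant by neighbor/distant from the same extract.

Real cultures may depart from this model, and fork speeds borrowed from other species may be far off. In stage-matched wild-type replicates, measure neighbor/distant to find the actual bias and native site/neighbor to establish the single-copy range.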